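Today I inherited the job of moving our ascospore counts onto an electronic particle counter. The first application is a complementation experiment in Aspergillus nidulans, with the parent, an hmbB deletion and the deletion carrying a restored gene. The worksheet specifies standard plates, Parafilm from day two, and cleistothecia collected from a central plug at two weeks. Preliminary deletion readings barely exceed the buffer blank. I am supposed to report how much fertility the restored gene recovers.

That baseline could exaggerate the rescue, whatever instrument I use. The deletion barely fruits under Parafilm or on ordinary unsealed agar, apparently needing something between the two.

I will grow all three strains unsealed on 40–45 mL per 9 cm dish and count large perimeter cleistothecia separately, since central plugs would miss them. Harvests at four and six weeks will let spores accumulate, although viability will fade. Because the recipe has limited support, I will keep sealed and ordinary unsealed comparisons. I will also confirm microscopically that the particles are spores.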